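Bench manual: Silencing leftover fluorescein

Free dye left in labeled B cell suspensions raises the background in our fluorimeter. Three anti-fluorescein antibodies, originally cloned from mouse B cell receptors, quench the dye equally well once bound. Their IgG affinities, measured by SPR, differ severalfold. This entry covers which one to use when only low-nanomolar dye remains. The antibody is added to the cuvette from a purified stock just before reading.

The natural first move is to take the tightest SPR binder, and here it is correct. That ranking can mislead for antibodies expressed as B cell receptors, even with monovalent antigen and matched receptor numbers. Those require cell-surface titrations and off-rates. This reagent acts in solution.

1. Select the smallest KD, since soluble IgG is both what was measured and what is added.
2. Use a concentration well above the dye level and the KD, so that little dye stays free.
3. Read once fluorescence steadies, since binding takes time to reach equilibrium.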